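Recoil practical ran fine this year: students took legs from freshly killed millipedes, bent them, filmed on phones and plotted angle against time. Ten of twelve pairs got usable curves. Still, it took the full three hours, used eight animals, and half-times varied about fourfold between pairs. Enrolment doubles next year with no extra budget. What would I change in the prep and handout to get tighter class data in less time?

I'd hand out legs already mounted, each with its coxa (the basal segment) intact, and standardise the bend and release. In some millipedes the narrow coxa seems to trap haemolymph, so bending builds the pressure that straightens the leg, and a leg without it can recoil many times more slowly. Ten usable curves out of twelve says the practical works, and much of the spread probably comes from where legs were detached, along with differences in hold time, starting angle and drying.

1. I'll use only midbody legs from similarly sized animals, freeing each at the body wall and rejecting any with a torn or crushed coxa. Three legs for each of 24 pairs is 72, so the same eight animals should cover it with spares. I'll kill them shortly before each session and record which supplied each leg.
2. Each leg goes on a card with its base fixed, without piercing or squeezing it, and its free end overhanging, moving horizontally. I'll seal the cut with petroleum jelly and keep the cards above damp tissue in lidded food tubs.
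3. The handout will show one named joint, the points to track and a printed angle guide. Everyone bends by the same amount, say 45 degrees, holds for five seconds and slides the pin away, doing three trials two minutes apart. They record trial order, since progressive slowing may mean leakage.
4. Phones go on a support directly overhead, at 120 or 240 fps. A running stopwatch in shot will expose slow-motion timing errors, which alone could produce a fourfold difference. I'll check this year's extreme clips for that first.
5. I'll define half-time as the time to recover half the distance from the release angle to the angle at a fixed endpoint, say 30 seconds. Students plot one full curve, extract only half-times from the repeats and enter their median in a shared sheet.
6. I'll budget 15 minutes for the demonstration, 30 for filming, 45 for analysis and 20 for discussion, with a good clip from this year ready for anyone whose legs fail.

Before printing, I'll try six legs fresh and after two hours in a tub, to settle the timings. If storage slows them, I'll mount in batches during class. I'll also test a few before and after cutting off the coxa, to check how much it matters in this species. Some spread will remain, and comparing variation within and between animals makes a good closing question.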